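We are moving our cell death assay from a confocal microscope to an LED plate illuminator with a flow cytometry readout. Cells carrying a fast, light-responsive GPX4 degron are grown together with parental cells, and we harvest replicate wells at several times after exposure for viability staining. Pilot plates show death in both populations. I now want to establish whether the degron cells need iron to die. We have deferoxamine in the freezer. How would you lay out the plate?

Make 100 µM 2,2′-bipyridyl your main iron test, with 0.1% DMSO as its control. It passes through membranes, whereas deferoxamine largely stays outside. Your LEDs still remove GPX4 abruptly, so deferoxamine could spare the parental cells and leave degron cells dying, despite hours of advance treatment.

Label the degron population with a stable tracking dye before mixing, because a tag on the construct will vanish with it. Begin bipyridyl about 30–60 minutes before exposure and maintain it until harvest. Collect floating and attached cells, gate the two populations separately, and compare areas under their death curves. Pooling them could disguise blocked spread as partial rescue.

Reserve wells for bipyridyl without light, an illuminated construct lacking the degron, and confirmation of GPX4 loss under chelation. Include 3–5 µM ferrostatin-1 before exposure, since bipyridyl also captures other metals. Survival of degron cells with each compound supports iron-dependent ferroptosis.

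Support for the chelator difference is limited and reports conflict, so test it on your plate with a 100 µM deferoxamine column.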